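What can an unstressed sample tell me? I've been reading that splicing inhibitors prevent stress granules, the clusters of RNA and protein that cells assemble in trouble. Resting cells have hardly any, so the suppression appears only once a stressor is added.

Likewise, engineered mammary cells in well-supplemented agar form colonies whether or not they retain the growth brake p53. Withholding supplements for three days reveals its effect, possibly by giving it something to respond to. Both effects need a challenge to become visible.

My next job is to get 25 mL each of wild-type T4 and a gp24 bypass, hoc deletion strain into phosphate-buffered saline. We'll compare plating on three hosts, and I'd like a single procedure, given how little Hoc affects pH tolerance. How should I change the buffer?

Mechanically speaking, a pH test is my resting cell or well-fed culture. A pump would bring the missing challenge, and Hoc may be what helps this head bear it. By assuming wild-type recovery, I could spend the whole stock for too little phage.

Limited evidence shows that T4 without both gp24 and Hoc can lose infectivity during hollow-fiber exchange. I'll therefore run it through Sepharose 4B by gravity in the final saline, in several portions, collecting the void peak. I'll consider pumping only after repeated pilots, with wild-type and unpumped controls, show that enough total infectious phage survives, counted as titer times volume.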